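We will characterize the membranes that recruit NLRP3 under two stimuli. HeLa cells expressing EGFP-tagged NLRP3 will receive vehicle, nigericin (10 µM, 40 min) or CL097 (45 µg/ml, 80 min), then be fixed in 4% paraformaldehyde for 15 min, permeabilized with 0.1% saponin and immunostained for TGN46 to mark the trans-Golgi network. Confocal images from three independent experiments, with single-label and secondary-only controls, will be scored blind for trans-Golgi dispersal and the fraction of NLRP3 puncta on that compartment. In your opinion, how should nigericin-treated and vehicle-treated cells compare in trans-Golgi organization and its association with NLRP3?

TGN46 is a membrane protein that continually cycles from the trans-Golgi network to the cell surface and back through endosomes. It marks the trans-Golgi only while that return route works. Nigericin exchanges potassium for protons, collapses endosomal pH gradients and disrupts retrieval, and 40 minutes is long enough for much of the marker to become stranded in endosomes.

Vehicle-treated cells should show compact perinuclear TGN46 and mostly diffuse NLRP3. Nigericin-treated cells should show scattered TGN46-positive vesicles, many bearing NLRP3 puncta. Your scoring would record this as trans-Golgi dispersal with NLRP3 recruitment, but those vesicles are likely to be largely endosomes containing trapped TGN46, while the trans-Golgi itself remains mostly perinuclear, if somewhat swollen. Both endpoints would then mislead for the same reason. Blinding and the staining controls cannot detect this, because the antibody is correctly reporting a protein that has moved. CL097 can also disturb endosomal traffic, so agreement between the stimuli would not settle the matter.

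Add a trans-Golgi marker that does not travel through this cycle, such as golgin-97 or p230, together with EEA1 for early endosomes. Score organelle structure with the golgin, and measure NLRP3 overlap with each marker separately. I would expect the golgin to stay largely compact while TGN46 and NLRP3 appear together on peripheral, often EEA1-positive vesicles. With TGN46 alone, you can report only that the marker redistributes and that NLRP3 associates with the membranes containing it.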